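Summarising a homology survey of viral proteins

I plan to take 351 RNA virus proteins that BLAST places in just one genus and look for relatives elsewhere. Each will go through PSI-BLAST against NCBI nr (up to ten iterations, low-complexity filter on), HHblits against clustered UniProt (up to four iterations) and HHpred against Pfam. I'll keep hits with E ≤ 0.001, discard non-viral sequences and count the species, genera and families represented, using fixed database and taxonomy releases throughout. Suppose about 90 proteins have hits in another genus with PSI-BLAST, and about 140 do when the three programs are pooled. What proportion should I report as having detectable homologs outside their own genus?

I first ask what a hit responds to. It reflects a match to a profile that is better than chance, which can come from ancestry or from shared composition. If none of these proteins had outside relatives, what would I see? At E ≤ 0.001, 351 queries through three programs would give roughly one chance hit. Counting every iteration as a separate opportunity raises that only to about five, and discarding non-viral sequences lowers it again. That is far short of 140, or even of the extra 50.

E values can be optimistic, though. Coiled coils and membrane segments can attract unrelated sequences, and one wrong inclusion can make a profile drift. The low-complexity filter and conservative cutoff limit this without eliminating it. I am counting each protein only once, so a drifting search that collects hundreds of sequences still adds at most one. Ten false assignments would move the answer from 40% to 37%, and I would need dozens to change its meaning. That seems unlikely, particularly as profile-to-profile methods are expected to find relatives that PSI-BLAST misses. I would still inspect borderline alignments supported by just one program.

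I would report about 40% (140 of 351) as having detectable homologs outside their genus using the pooled methods, alongside about 26% (90 of 351) for PSI-BLAST alone. The figure applies to this set and these database releases, and the remaining 60% may include proteins whose relatives are still undetectable.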